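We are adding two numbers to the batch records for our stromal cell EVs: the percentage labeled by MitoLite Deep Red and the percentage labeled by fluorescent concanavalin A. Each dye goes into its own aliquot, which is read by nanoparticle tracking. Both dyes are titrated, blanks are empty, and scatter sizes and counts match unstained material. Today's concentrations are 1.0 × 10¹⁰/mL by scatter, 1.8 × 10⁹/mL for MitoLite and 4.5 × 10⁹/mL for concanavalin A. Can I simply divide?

Concanavalin A (ConA) can suppress MitoLite detection when both are incubated with the same vesicles, despite their different targets. That is why a dual stain calls for MitoLite first and a comparison with single stains. Your dyes each have their own aliquot, so these already are single stains and neither dye can interfere with the other.

Go ahead and divide fluorescent concentration by scatter concentration, using the scatter reading from the same aliquot and the same dilution correction. Today's batch is 18% MitoLite-positive and 45% ConA-positive. You have no need to stagger additions or correct for lost signal.

Keep dye concentrations, incubation times and instrument settings fixed between batches, flush the cell between samples as usual, and record the variation among replicates. Enter the values as percentages of scatter-detected particles, because ConA can also bind glycan-bearing material other than vesicles. The two figures do not tell you how many particles carry both labels, but your batch record does not ask for that.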